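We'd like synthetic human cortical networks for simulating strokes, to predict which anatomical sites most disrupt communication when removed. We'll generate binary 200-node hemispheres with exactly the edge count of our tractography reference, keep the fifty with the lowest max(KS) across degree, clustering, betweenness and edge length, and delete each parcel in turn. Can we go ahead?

Unequal density is the usual concern in lesion comparisons, but your identical edge counts dispose of it. I'm more interested in the fact that you select stand-ins by overall statistics and then question them about specific sites. Selection gives little assurance about anything the criterion barely registers, and a histogram doesn't record where its values came from.

Your fifty networks may all have realistic numbers of hubs, in unrealistic positions. Deleting a true hub would then look mild, while deleting an ordinary parcel could look devastating.

With these networks, max(KS) penalises moving short edges more than moving long ones, when lengths are preserved, probably because short edges complete the triangles behind clustering. Yet long edges have more influence on where hubs sit. Your filter thus selects chiefly for short-range realism, and the long connections need their own test before any lesioning. Calculate what fraction of reference edges over 90 mm each network contains, and what fraction of its own long edges are false. Then correlate its degree ranks with the reference, comparing against pairs of real people processed in the same way. If the synthetic networks fall well short, make your site predictions from empirical connectomes.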